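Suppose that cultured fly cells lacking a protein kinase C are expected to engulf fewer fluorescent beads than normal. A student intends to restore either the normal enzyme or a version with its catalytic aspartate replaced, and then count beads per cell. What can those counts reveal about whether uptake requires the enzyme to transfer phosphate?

Rescue can depend on protein amount, catalysis and partner binding. A failure isolates catalysis only if the other two are preserved.

Consider ATP binding. At equilibrium, Kd = [free kinase][ATP]/[bound kinase]. Rearranging, and neglecting ADP competition, gives

occupancy = [ATP]/([ATP] + Kd).

For illustration, set ATP at 200 times the wild-type Kd. Weakening binding 100-fold leaves occupancy at two thirds, while weakening it 2,000-fold leaves about a tenth.

Now assume that bound ATP holds the kinase in a partner-binding shape. This step is likely but unproven. It follows that two equally inactive mutants could give different bead counts, with one failing even though catalysis is unnecessary.

Unequal ATP binding and cellular behavior are known for mammalian PKCα D463H and D463N. Results differ among labs, and the fly enzyme needs its own check.

The student should therefore compare empty vector, wild type and two inactive substitutions at equal, near-endogenous protein levels, relying most on the mutant whose regulation after activation resembles wild type.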